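A change confined to one component looks weaker once other components are counted with it. Nematodes raised at 25°C illustrate this. Some bacterial foods reduce mortality in young adults but give no advantage later. The logrank test, which accumulates evidence across all ages, can then miss a real gain in lifespan. Any summary spanning affected and unaffected parts is open to this error.

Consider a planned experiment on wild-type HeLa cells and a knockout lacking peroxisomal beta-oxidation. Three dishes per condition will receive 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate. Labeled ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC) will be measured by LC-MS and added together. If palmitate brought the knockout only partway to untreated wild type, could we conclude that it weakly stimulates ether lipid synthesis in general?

The addition makes two outcomes indistinguishable: a small rise everywhere, and a large rise in one place. Here ether PE corresponds to the young worms and ether PC to the older ones. Calling the effect weak and general would misdescribe one that is strong and selective. Using supplemented wild type as the sole reference adds another distortion, since its total falls and narrows the gap.

In such knockouts, palmitate returns ether PE synthesis nearly to normal while ether PC stays put. In wild type it markedly reduces ether PC labeling, possibly because palmitoyl-containing diacyl PC displaces other PC species.

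Whereas the survival analysis is repaired by reweighting, these classes should simply be kept apart. For PE(O-39:7) and PC(O-37:4), divide the peak area by that of the class standard, multiply by the amount of standard, and divide by milligrams of protein. Subtract the corresponding value without heptadecanol. Report PC as secondary, and assess rescue from the knockout's own increase in PE(O-39:7), shown beside wild type with and without palmitate.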